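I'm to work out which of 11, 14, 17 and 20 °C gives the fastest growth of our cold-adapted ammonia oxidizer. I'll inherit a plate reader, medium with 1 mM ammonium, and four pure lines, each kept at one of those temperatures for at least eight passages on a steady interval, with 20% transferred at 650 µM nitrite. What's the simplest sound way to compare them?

One batch apiece is the obvious design, though it covers very few generations. That can mislead when cells have just entered a new condition and its cost hasn't caught up with them. Freshly warmed ammonia oxidizers can lead at first and then slow over several transfers, probably as heat damage gathers.

But that requires a recent shift, and I needn't make one. Each line has already gone through some eighteen doublings at its own temperature. A failing line would take ever longer to reach the transfer point, and these intervals are steady.

I'll inoculate triplicates from each line at its own temperature, measure nitrite from day zero, and fit the exponential slope of ln(nitrite). The fastest in that single round is my answer.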